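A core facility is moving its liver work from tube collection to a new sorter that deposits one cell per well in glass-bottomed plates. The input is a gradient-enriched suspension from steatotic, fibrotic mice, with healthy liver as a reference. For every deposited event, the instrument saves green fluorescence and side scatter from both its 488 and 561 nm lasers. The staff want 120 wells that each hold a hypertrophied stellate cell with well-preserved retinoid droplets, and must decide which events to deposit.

The selection rule follows from what each detector sees.

1. Hypertrophied cells have droplets that fluoresce green as well as blue, while quiescent droplets fluoresce only blue. Green signal therefore identifies candidates. Excite at 488 nm, detect at about 513/26, and require more signal than healthy-liver cells and the dim population give.
2. The detector totals light over the whole cell. A cell with separate droplets and an opaque cell glowing throughout can both register as bright, so fluorescence cannot certify integrity.
3. Droplets scatter light, which suggests taking the highest side scatter. Yet those events mostly arrive opaque and without separate droplets. The gate consequently needs a ceiling, with collection from the medium band beneath it.
4. Logarithmic scaling compresses these bands, so plot side scatter linearly against log green. Prefer 561 nm scatter, which avoids any contribution from droplet fluorescence excited at 488 nm, although that benefit has not been measured.
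5. Channel values do not carry over between machines, so the ceiling must be found by microscopy. With a 100 µm nozzle at about 25 psi, remove debris on log forward and side scatter, exclude doublets, and test-sort both bands. Classify 100–200 cells per band as intact, opaque or non-fluorescent, using phase contrast and green fluorescence.
6. Set the ceiling where opaque cells take over, and try lowering it if too many remain. For the retained band, calculate f as cells with fluorescence confined to distinct droplets divided by all cells counted. Expect roughly one half.
7. If a fraction r of deposits delivers a cell, M deposits give M × f × r usable wells. Thus M must be at least N/(f × r). Supposing f = 0.5 and r = 0.8, 120 usable wells require at least 300 deposits.

Inspect the wells and use them that day, since opaque cells become more common in culture. Support for this rule comes from one diet model and one sorter, which makes step 5 essential.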